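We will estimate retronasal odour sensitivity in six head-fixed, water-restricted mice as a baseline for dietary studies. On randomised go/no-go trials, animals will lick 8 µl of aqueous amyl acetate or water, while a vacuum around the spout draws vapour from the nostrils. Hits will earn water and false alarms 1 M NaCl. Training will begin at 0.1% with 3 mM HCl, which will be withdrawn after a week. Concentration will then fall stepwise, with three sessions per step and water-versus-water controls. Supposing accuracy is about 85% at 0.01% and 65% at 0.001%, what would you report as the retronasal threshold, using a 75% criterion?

Let's start with what separates the two drops besides retronasal odour. Water-versus-water sessions test for delivery cues, but anything caused by amyl acetate itself disappears in that control, so it cannot cancel a taste or a tingle in the mouth.

How much could those contribute? We are bracketing the threshold between roughly 0.07 and 0.7 mM. To move our estimate, oral sensation would have to guide choices within that range. Amyl acetate is a potent odorant but a weak taste and trigeminal stimulus, so irritation is mainly a worry at much higher concentrations. The HCl does supply a taste cue, but it is gone before we measure, and mice relying on it alone would drop to chance.

We should also ask whether they sniff the drop before taking it. That could matter a great deal at an open spout, but our vacuum pulls vapour away from the nostrils, and 8 µl is a small, brief source. Provided suction runs throughout delivery, odour travelling from the mouth through the nasopharynx is the likeliest cue.

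So we can interpolate. Our 75% criterion lies halfway between 65% and 85%, and halfway on a logarithmic concentration axis is 10 to the power −2.5 percent. We would report a retronasal threshold of about 0.003% amyl acetate, roughly 0.2 mM if the dilutions are by volume. That is the concentration in the delivered liquid, interpolated between 0.001% and 0.01%, and it is a reasonable baseline for the dietary work.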